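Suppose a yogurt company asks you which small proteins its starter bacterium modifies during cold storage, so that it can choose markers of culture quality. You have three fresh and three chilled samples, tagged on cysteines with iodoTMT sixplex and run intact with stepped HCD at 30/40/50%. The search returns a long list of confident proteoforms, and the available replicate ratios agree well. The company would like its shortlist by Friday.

A shortlist drawn now would overlook most of your candidates. Intact proteins hold on to their reporters at sequencing energies, so perhaps three quarters of your cysteine-containing identifications lack a full set, however good the remaining ratios look. Count how many have all six. Then reinject, giving each precursor a 25% CID scan for its identity and an 80% HCD scan for its reporters. You will identify fewer proteoforms but quantify roughly twice as many. Even then, expect only about 60% completeness, and tell the company that the unmeasured proteoforms may also have changed.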